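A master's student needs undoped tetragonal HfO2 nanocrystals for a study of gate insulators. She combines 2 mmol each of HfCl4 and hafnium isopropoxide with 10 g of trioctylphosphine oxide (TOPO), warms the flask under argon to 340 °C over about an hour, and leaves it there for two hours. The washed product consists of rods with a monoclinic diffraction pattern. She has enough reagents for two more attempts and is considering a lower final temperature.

**Question 1. Is the final temperature what she should change?**

No. The gradual warm-up is the problem. Crystals probably nucleate between 200 and 340 °C, where growth favors monoclinic rods, and stopping lower does not avoid that range. This mechanism is inferred, although the effect of the heating procedure is reproducible.

**Question 2. How should she run the next attempt?**

She should premix the dry precursors in a glovebox and heat the degassed TOPO by itself to 340 °C under argon. Behind a shield in the hood, she should add the powder in one portion, with vigorous stirring and an argon counterflow. She can try a two-hour hold, checking aliquots, then cool to about 80 °C and wash with acetone. Diffraction should indicate tetragonal material, though cubic is hard to exclude, and low-dose TEM should show nearly round dots about 4 nm long.

**Question 3. How could her last attempt give smaller tetragonal particles?**

She should make the addition at 390 °C. The hotter solvent preserves the phase and reduces the size slightly.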